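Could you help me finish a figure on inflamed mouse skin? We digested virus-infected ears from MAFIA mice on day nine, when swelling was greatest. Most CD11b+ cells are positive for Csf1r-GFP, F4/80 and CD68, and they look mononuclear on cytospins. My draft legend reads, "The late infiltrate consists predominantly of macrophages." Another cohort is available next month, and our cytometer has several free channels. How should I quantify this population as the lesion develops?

The usual approach is to count GFP+F4/80+CD68+ cells as macrophages, with nuclear shape and late arrival as confirmation. The flaw is that Ly6G+ cells in infected skin can share every one of those features, although they are probably not monocyte-derived. They can accumulate after monocytes and predominate in the second week, so your legend could misname the largest population.

1. Add Ly6G and Ly6C to the panel. This matters most. Use clone 1A8 for Ly6G, because anti-Gr-1 (RB6-8C5) binds both antigens.
2. Gate live CD11b+ singlets, since doublets can mimic mixed phenotypes. Exclude CD19+, CD90+ and NK1.1+ cells.
3. Separate Ly6C+Ly6G− from Ly6C+Ly6G+ cells. Only then read GFP, F4/80 and CD68 within each, against fluorescence-minus-one controls.
4. Subtract the Ly6G+ percentage from 100%. This is an upper bound on the conventional monocyte/macrophage share, because the remainder can include dendritic cells and eosinophils.
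5. Check ambiguous cells with a CX3CR1 reporter, in separate mice if it also uses GFP. Lack of expression argues against a monocyte origin. Surface CD115 is a poor substitute, as it can be undetectable in digested inflamed skin.
6. Sample into the second week, for example on days three, five, seven, nine and eleven, because the dominant population can switch.
7. If you later use MAFIA ablation or clodronate, recount both subsets, since either treatment can remove most local CD11b+ cells. Compare with anti-Ly6G and isotype groups.

For now, write "CD11b+ myeloid cells expressing the Csf1r reporter, F4/80 and CD68, with mononuclear morphology." Use "predominantly monocytes/macrophages" only if most also prove Ly6G−, and name atypical Ly6G+ cells by their phenotype.

Evidence for the full overlap comes from one viral skin model. If Ly6G+ cells turn out to be rare in your samples, you can set the concern aside.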